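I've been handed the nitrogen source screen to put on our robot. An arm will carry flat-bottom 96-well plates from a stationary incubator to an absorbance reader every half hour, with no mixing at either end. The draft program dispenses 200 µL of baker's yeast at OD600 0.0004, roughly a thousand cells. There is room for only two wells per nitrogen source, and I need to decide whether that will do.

Counting error alone suggests duplicates would agree, but these cells will sit where they sink, just as in a standalone reader. At this dilution they'll form isolated microcolonies, and each curve will depend on which ones the light happens to cross. I could mistake that for a nutrient effect.

I need a continuous lawn, so I'll keep 200 µL and start near 0.01, measured by cuvette. Our robot may need a different value. I'll first run several densities in quadruplicate and adopt the lowest with matching curves and evenly covered floors the next day.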